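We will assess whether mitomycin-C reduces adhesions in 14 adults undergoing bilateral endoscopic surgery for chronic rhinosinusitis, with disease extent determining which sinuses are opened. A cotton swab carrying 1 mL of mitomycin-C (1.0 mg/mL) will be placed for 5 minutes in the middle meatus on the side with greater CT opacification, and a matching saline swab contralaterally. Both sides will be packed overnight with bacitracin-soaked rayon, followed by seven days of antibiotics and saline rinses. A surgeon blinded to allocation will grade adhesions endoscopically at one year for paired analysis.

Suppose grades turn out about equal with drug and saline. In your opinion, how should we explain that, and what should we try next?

Equal grades would seem to show that mitomycin-C does not prevent adhesions, particularly with each patient serving as their own control and a blinded assessor.

That reading requires the two sides to start at similar risk. With 14 patients, one might worry about chance imbalance after randomisation, but these sides are not randomised at all. The drug always goes to the more opacified side, which will tend to have more inflammation and, because disease determines the operation, more raw mucosal surface. Both favour adhesions. A useful drug could therefore bring the worse side down to the level of the better one, producing exactly this result. Enrolling more patients would not remove that bias, and adjustment for CT score in so small a sample would be unreliable.

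The next trial should randomise the treated side in patients with similar bilateral disease and surgery, with enough participants to detect a worthwhile difference. As designed, equal grades cannot distinguish an ineffective drug from a benefit masked by allocation.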